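In mouse aortic rings expressing channelrhodopsin-2 (ChR2) in smooth muscle, bright blue light of several mW/mm² produces nearly full contraction even when L-type calcium channels are blocked. If you replace high KCl with light and aim for maximal force, an effective blocker can look inactive. Nifedipine abolishes contraction below about 0.1 mW/mm², so work there and accept at most about 60% of maximal force.

The bright-light contraction needs external calcium, which probably enters through ChR2 itself. Several minutes above 0.1 mW/mm² also alkalinizes isolated aortic cells by up to about a quarter of a pH unit, probably because protons leave through ChR2. Dim light avoids both artifacts whatever their routes, and controls lacking ChR2 reveal neither.

When setting up a new rig, vessel type or mouse line, record light-response curves in matched rings with and without 1 µM nifedipine, confirming that this dose nearly abolishes KCl contraction. Take as your ceiling the highest intensity with essentially complete block, using 95% as a starting cutoff.

For these curves, measure 470 nm irradiance at the tissue and use seven-minute exposures from about 0.02 to 7 mW/mm², sampling densely below 0.2. The blocked fraction at each intensity is 1 − T(nifedipine)/T(control), where T is plateau tension. Run assays above 0.1 mW/mm² only if block holds and intracellular pH stays stable.

In aorta, 0.05 mW/mm² is a workable setting. Expect about a third of maximal force, steady for roughly 25 minutes, although this does not establish that light screens drugs better than KCl does.

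Check that your compounds tolerate blue light. Confirm hits by recording calcium currents, because drugs aimed at other channels also reduce dim-light contraction.

These thresholds apply to aorta from one ChR2(H134R) mouse line, with nifedipine as the blocker. Check before relying on them elsewhere, since mesenteric arteries, for example, need about three times as much light to contract. Opsins impermeable to calcium and protons might avoid both artifacts, but need the same calibration. Bright light remains appropriate when you only need maximal force, regardless of calcium route or pH.

By default, test blockers on fresh aortic rings at 0.05 mW/mm², with 1 µM nifedipine as the positive control.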